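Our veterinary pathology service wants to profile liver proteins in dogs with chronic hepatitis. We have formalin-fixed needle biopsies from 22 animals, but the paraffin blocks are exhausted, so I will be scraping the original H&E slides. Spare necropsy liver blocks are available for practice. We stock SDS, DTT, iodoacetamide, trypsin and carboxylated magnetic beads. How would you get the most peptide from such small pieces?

Most people would start by reducing and alkylating the SDS extract, trusting the bead washes to remove the dyes afterward. With H&E tissue, that can leave only about a fifth of the obtainable peptide. Eosin may react with iodoacetamide and hinder digestion, although the mechanism is unsettled. Washing the proteins on the beads beforehand should bring recovery close to the unstained level, and it matters more than anything else in this SP3 procedure.

1. Lyse and de-crosslink the scrapings in 2% SDS with 300 mM Tris at pH 8. Keep DTT and iodoacetamide out.
2. Clear the extract and add 10 µg of beads per µg of protein, or 200 µg in total if you microdissect.
3. Pipette in 2.5 volumes of acetonitrile and agitate for 10 minutes.
4. Using a magnet, remove the liquid, then wash with 70% ethanol, 70% ethanol again, and acetonitrile.
5. Add 80 µL of 50 mM ammonium bicarbonate. The proteins are now ready for 45 minutes in 10 mM DTT at 50 °C.
6. Once they have cooled, give them 45 minutes in 20 mM iodoacetamide at 22 °C, away from light.
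7. Digest at 37 °C overnight with trypsin at 1:50, followed by four hours with a matching portion.
8. To clear residual SDS, acidify to 1% formic acid before raising acetonitrile to 95%. Allow 10 minutes for binding, wash in acetonitrile, and elute with 2% DMSO.

This advice rests on limited evidence from human brain, so rehearse on your necropsy blocks. Put equal stained and unstained areas from several dogs through each order and measure peptides with a fluorescent assay. Look for a stained-to-unstained ratio close to one with early washing, comparable missed cleavages, and clustering by dog instead of stain. Protein counts from equal injections will not reveal the loss.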